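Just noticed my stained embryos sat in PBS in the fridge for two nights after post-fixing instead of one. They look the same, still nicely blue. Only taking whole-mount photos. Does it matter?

No, an extra night in cold PBS doesn't matter. The blue product of either X-gal or NBT/BCIP staining is insoluble in PBS, and post-fixed embryos keep well in the fridge for much longer than two days.

Photograph them as planned. Rinse them in fresh PBS and let the dish reach room temperature so that it doesn't fog or form bubbles. A bed of 1% agarose with small wells helps hold them in position, and keeping them fully submerged cuts glare. Use the same lighting, exposure and white balance for any embryos you'll compare.

If you want to keep them for weeks afterwards, add 0.02% sodium azide to prevent microbial growth and store them sealed at 4°C in the dark.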